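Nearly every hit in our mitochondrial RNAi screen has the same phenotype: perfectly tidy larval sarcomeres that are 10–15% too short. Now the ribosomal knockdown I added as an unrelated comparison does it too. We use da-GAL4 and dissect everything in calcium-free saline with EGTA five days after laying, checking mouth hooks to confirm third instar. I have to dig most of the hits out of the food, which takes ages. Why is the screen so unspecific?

Your hits are most likely developmentally delayed or undersized. Ubiquitous knockdown of either mitochondrial or ribosomal genes slows growth, and smaller larvae can have shorter, perfectly normal sarcomeres. The digging is the clue: at five days and 25°C, healthy controls should be wandering, while your hits are still in the food. Mouth hooks only confirm the instar, and the third lasts about two days, during which larvae grow enormously.

The link with size may not hold everywhere, so check it, starting with your existing images. For the same muscle and segment, plot sarcomere length against fibre length and count sarcomeres per fibre. Then build a reference curve from da-GAL4 crossed to a control RNAi, dissecting about eight larvae each at 78, 96, 108 and 120 hours after laying. Hits on that curve have normal sarcomeres for their size, while those below it are worth pursuing. Keep pinning consistent, since small larvae are easily stretched differently, and photograph each animal beforehand for an independent size measurement.

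For the next round, use four-hour lays at a fixed density and dissect each genotype when it wanders, however many days that takes. Food containing 0.05% bromophenol blue helps you match stages, because the gut clears as pupariation approaches. Collecting from the vial wall also ends the digging. Wanderers still vary in size, so fix a common fibre-length window beforehand, such as 400 to 500 µm for ventral longitudinal muscles, shifted to where your groups overlap. Exclude any Tubby (TM6B) siblings, since that marker can itself shorten sarcomeres. Some lines will stay small or never wander, so float those out with 20% sucrose and compare them with size-matched controls. Try a few hits and the ribosomal line before repeating the whole screen.

Retest the survivors with Mef2-GAL4 and a second, independent RNAi. Restricting knockdown to muscle should reduce the delay, though you should still check size. If growth remains affected, add temperature-sensitive GAL80 and induce later. For any line that stays short after matching, consider incomplete relaxation, since ATP-depleted muscle can stay contracted despite EGTA. Normal A-band lengths with narrowed I-bands would point to that, whereas shorter filaments would suggest a real change in sarcomere construction.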